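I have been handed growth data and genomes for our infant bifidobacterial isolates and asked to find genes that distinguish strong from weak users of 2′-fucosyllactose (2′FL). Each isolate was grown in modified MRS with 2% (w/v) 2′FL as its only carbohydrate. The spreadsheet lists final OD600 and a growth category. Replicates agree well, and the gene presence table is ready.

An association run today could link genes to weak growth in isolates that actually grow well on 2′FL. Final biomass can peak and then drop as sugar increases, so 2% may miss nearly half the attainable yield. Close replicates would not warn me.

I need sound labels first. I will grow a known utilizer and several isolates at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, fixing inoculum and medium strength and including lactose and no-sugar controls. I will follow biological triplicates for about 72 hours, since growth can resume after a pause. Plotting blank-corrected final OD against concentration will show where to rescreen, and I will keep a second concentration because optima may differ.

Anything still labeled weak or moderate gets the whole series, with its peak confirmed independently. I will report both ODs, their concentrations, any category change and the shortfall, 1 − (screening OD / peak OD).

Evidence for this decline is narrow, so I cannot simply double the old values. The gene search will use measured yields.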